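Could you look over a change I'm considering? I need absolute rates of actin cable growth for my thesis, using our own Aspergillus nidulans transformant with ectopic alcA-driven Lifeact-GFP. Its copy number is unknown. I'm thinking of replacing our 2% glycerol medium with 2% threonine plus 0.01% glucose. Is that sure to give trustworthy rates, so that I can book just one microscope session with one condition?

No, it isn't certain, although it is the right place to start. On glycerol, excess Lifeact can stabilize cables enough to slow them about sixfold. The mixture lowers expression and largely restores dynamics in SNT95, but your copy number and integration site may shift the best glucose level.

Book time for several conditions. Grow cultures overnight at 28°C in minimal medium, one on glycerol and the others on 2% threonine with, say, 0.005%, 0.01% and 0.02% glucose. Pipette accurately, since leaving glucose out swells tips and increases branching, whereas 0.1% nearly abolishes the signal. Even at 0.01%, be ready to lose more than nine-tenths of your tip brightness.

Film for 30–60 s at 100–200 ms intervals and score only well-focused cables. Include a separate alcA-driven GFP-tropomyosin reference on 2% glycerol, as it gives no clear cables in the mixture. Your Lifeact cables may remain somewhat longer than the reference cables.

If dimming makes your cables faster and shorter, use the dimmest condition you can track. If they stay slow or vanish first, switch to a verified single-copy transformant or GFP-tropomyosin.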